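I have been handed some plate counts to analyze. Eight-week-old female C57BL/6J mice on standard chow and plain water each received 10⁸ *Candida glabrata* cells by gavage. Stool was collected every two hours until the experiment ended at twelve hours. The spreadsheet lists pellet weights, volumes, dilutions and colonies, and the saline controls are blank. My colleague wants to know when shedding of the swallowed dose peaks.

Do I need to establish that these mice stay colonized? I would if we were claiming weeks of carriage among resident bacteria. Untreated mice keep a small population in some hands and clear it in others, so that claim needs a local pilot with sensitive plating.

This experiment ended at twelve hours, though, and passing inoculum is exactly what my colleague wants measured. Later clearance cannot change the answer. I will convert the counts to CFU/g as usual, plot each mouse against time, and report the interval with the highest shedding.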